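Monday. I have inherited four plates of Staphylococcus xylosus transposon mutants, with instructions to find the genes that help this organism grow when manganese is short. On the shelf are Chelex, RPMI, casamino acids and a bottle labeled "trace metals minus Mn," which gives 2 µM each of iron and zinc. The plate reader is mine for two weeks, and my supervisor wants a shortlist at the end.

That bottle is tempting, but 1 µM iron can be enough to rescue a manganese-sensitive mutant. I could spend two weeks scoring real hits as normal. I know of this for only one gene in a related species, so I will give iron its own wells and find out.

My base will be Chelex-treated RPMI with 1% casamino acids, plus just 1 mM MgCl₂ and 100 µM CaCl₂. Overnights go in it too, followed by a 1:100 dilution. I should borrow a known sensitive mutant for the pilot, as wild type cannot show me masking.

Reader space is tight, so I will start with base versus base plus 1 µM manganese. I want mutant-to-wild-type ratios of blanked, pre-plateau density that are low and recover with manganese. Those strains then get manganese, iron and zinc at 1 µM, singly and together. Iron rescue will not disqualify anything.

Can I call them manganese-specific yet? No, because I have withheld three metals. I need calprotectin to reproduce each defect, and its variant lacking manganese binding to spare the mutant.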